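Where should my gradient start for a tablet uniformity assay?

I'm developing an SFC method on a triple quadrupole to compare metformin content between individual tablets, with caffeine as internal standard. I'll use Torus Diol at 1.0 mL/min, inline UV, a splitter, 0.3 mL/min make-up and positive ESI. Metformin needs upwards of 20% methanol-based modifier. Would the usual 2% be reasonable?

Go with about 10%. From 2% on that setup, caffeine's area RSD runs to about 15% despite make-up flow and steady retention, probably from spray pulsing. That would make uniform tablets look variable.

The higher start is backed by practical experience rather than firm evidence, so inject one solution six times at each start. Compare MS and UV area RSDs for both compounds. Scatter only in caffeine's MS signal suggests the MS end. If 10% reduces it and your peaks stay separated, keep 10%.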